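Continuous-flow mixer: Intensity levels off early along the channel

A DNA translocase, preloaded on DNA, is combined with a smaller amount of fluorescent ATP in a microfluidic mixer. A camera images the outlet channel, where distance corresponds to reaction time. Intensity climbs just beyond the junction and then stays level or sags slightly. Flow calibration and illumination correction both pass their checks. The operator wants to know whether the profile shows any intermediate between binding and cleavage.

**Possible cause.** A level profile can contain two opposing signals. An isomerization brightens the label, while escape of the cleaved nucleotide dims it. When cleavage and escape are rapid, both signals develop over the same stretch of channel, so changing the flow or exposure cannot separate them.

**Main check.** Find out whether the enzyme holds on to the labeled diphosphate. Record its binding to the translocase-DNA complex at several concentrations, convert distance to time, and fit kobs = kon[diphosphate] + koff. Verify koff by displacement with unlabeled ADP, because the intercept is poorly defined. Calculate Kd = koff/kon, then estimate the bound fraction as [E]/([E] + Kd). Use the enzyme concentration after the streams merge, and never substitute Km. If Kd equals that concentration, expect half the product to be free, which can be enough to erase or reverse a rise.

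**Remedy.** Screen other labels in the same way and adopt the one that leaves the most product bound, ideally with Kd far below [E]. Its triphosphate must still be hydrolyzed and bind several times faster than the ensuing step. Keep DNA saturating and raise enzyme as far as practical, to at least a four- to fivefold excess over nucleotide.

**Confirmation.**

1. Flow the diphosphate under identical conditions. Agreement in final intensity supports a shared product complex.
2. Compare any recovered slow phase with quench-flow cleavage and biosensor measurements of phosphate release. All three can coincide whether chemistry or a preceding step is limiting.
3. Resolve the order with the correspondingly labeled ATPγS, having shown that hydrolysis is negligible during transit. A phase that remains favors isomerization before cleavage.
4. Check that its rate saturates with enzyme and that a single-isomer label also shows it.

**Limits.** Recovery with a new dye does not prove cancellation, because dyes may report different movements, and rates apply only to the analog used. If retention stays poor, fit a scheme that includes release and leave the intermediate's existence open.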